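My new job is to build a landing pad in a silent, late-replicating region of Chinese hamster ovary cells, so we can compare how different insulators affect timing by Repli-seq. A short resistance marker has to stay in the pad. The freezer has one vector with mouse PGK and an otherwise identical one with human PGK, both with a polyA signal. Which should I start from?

Whatever the marker does will be mixed into every insulator measurement. At Ptn in mouse embryonic stem cells, a short mouse PGK cassette can advance timing, while human PGK causes no detectable shift. That ranking may not hold in hamster cells, so I can't assume either is neutral.

I'll start with human PGK and compare two independent pad-only clones with parental cells by early/late Repli-seq. If they shift beyond replicate variation, I'll try another promoter and retest. Otherwise, I'll use them as the baseline for all the insulators.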